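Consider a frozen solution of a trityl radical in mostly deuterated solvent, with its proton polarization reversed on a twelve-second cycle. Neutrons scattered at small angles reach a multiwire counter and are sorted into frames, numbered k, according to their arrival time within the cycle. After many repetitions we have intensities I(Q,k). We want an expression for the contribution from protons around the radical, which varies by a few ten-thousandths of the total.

Subtract an identically cycled and framed blank's varying part, and avoid beam-spot normalization.

To see why, write I(Q,k) = B(Q) + s(Q,k) + d(Q,k), for static scattering, signal and frame-locked detector modulation. Row-dependent phases largely cancel d under even illumination, but beam spots spread theirs along wires into low Q, where it can rival s.

Removing the cycle mean gives Z = (s − ⟨s⟩) + (d − ⟨d⟩). An equally scaled blank gives d − ⟨d⟩, so Z(sample) − Z(blank) = s − ⟨s⟩. Dividing by a spot would instead inject its modulation everywhere as false transmission.

This assumes that d is reproducible, which repeated blanks can test.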